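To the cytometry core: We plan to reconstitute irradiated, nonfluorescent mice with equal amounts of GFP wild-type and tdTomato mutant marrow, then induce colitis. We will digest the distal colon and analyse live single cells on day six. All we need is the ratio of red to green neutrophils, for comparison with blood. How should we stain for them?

Reply: Ly6G is the routine choice, though a marker taken into a new setting can pick up unrelated populations. Arctic plankton surveys suffer this when primers for one diatom genus detect a second and exaggerate diversity. Likewise, distal colonocytes express Ly6G, inflamed or not, so a total neutrophil count would need an independent marker and removal of epithelial events.

To bias your answer, however, those cells would have to enter its numerator or denominator. The epithelium belongs to the host and makes neither fluorescent protein. Colonocytes may well land in the Ly6G gate, but they will add to neither the red count nor the green.

Use Ly6G on a far-red fluorophore, with your normal compensation controls. Divide red by green events within that gate, and compare with the same mouse's blood.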